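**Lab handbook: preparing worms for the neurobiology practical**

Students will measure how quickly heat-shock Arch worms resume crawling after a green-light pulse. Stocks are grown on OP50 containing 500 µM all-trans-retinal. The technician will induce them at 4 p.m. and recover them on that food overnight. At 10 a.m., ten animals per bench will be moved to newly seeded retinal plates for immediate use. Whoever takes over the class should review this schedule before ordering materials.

1. **Check what the worms eat after induction.** The transfer that ruins this assay is one onto retinal-free food within 3 hours of heat shock. It leaves animals unresponsive to light even when they were reared with the supplement. Here, both the overnight plates and the bench plates contain retinal, so the supply is unbroken.

2. **Count the hours until the class.** Paralysis takes about 12 hours to reach its full extent and declines over the second and third days. From 4 p.m. to 10 a.m. is 18 hours, well inside the useful window of 12–24 hours.

3. **Distribute the animals in the usual way.** The advice to postpone a transfer until 24 hours applies to plates lacking retinal. A move between supplemented plates needs no such delay, and no additional feeding period.

4. **Keep the planned numbers.** About 90% should stop under the light, so ten worms will give each bench enough animals in which to time recovery. Order the materials and run the practical on the existing schedule.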